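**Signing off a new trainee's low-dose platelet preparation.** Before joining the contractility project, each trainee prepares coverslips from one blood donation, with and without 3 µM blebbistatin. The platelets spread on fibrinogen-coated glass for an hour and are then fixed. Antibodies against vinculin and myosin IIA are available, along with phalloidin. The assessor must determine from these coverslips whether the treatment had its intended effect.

Judge molecular packing, because this dose barely alters shape or adhesion length.

1. Stain and image both conditions identically, since labelling affects every readout.
2. Cluster vinculin STORM localisations with fixed DBSCAN settings. Looser adhesions should show larger clusters with fewer localisations per cluster area.
3. In STED profiles across bundles, divide background-subtracted integrated phalloidin intensity by width. Looser bundles score lower.
4. Measure median myosin IIA cluster intensity by STED, because inhibition should dim the clusters.
5. Confirm force loss on microposts, as these indirect signs have limited validation.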